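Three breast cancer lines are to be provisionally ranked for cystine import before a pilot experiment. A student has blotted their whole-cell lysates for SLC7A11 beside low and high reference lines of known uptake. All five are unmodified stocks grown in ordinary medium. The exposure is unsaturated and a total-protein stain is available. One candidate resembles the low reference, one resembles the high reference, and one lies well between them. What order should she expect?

The usual approach reads uptake from band intensity, and its weakness is that blots also count protein outside the plasma membrane. To see when that matters, let B be normalised band intensity, f the fraction working at the surface, and k the transport per unit of working protein. Uptake per unit of cell protein is approximately U = kfB. For two lines under the same conditions, assuming similar k,

U₁/U₂ ≈ (f₁/f₂) × (B₁/B₂).

Expressing SLC7A11 from a transgene may lower f, probably through competition with other transporters for SLC3A2. Limited evidence from tagged lines suggests that such cells need stronger bands for equal transport, so they should be matched by measured uptake.

Here all five lines are unmodified. No added protein is competing for the partner, and endogenous abundance broadly tracks uptake. Taking f as roughly comparable gives U₁/U₂ ≈ B₁/B₂.

The student should therefore divide each band by its lane's total-protein signal and rank the candidates in that order: low, intermediate and high. The blot is sufficient for this provisional ranking.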